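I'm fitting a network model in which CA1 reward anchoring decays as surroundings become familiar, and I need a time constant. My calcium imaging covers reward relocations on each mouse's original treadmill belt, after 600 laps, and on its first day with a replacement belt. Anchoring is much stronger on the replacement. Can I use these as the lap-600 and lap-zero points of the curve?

Those points may lie on different curves, because the replacement also came second. A second environment with the same task can stay mostly goal-referenced after equal practice, so you could be fitting a decay that never happens.

Give the replacement 600 laps and repeat the relocation, alongside controls retested on their original belt. Fit a decay only if anchoring falls toward the original baseline. If it stays high while controls hold steady, model environment order.

Evidence for persistence is slim, and labs disagree, with weaker biases in virtual reality. Let your own retest decide.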